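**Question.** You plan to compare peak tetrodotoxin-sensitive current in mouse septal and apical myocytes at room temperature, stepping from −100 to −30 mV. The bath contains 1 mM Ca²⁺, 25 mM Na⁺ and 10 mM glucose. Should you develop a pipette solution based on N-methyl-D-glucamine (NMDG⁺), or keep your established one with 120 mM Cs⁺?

**Model answer.** One supporting ingredient is very concentrated, so even a weak side effect could matter. The detergent CHAPS, for instance, keeps proteins soluble but probably also helps some to unfold.

Cs⁺ does escape slightly through Na⁺ channels, and this efflux survives tetrodotoxin subtraction. To distort the result, however, it must rival the current being measured. It does so in a Na⁺-free bath, where it can hide the tiny Ca²⁺ influx and impermeant NMDG⁺ is needed.

This bath contains 25 mM Na⁺, which gives nanoamperes of inward current and dwarfs the efflux. Keep the Cs⁺ solution, which usefully blocks K⁺ channels, and compare the regions' peak currents after dividing by cell capacitance.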